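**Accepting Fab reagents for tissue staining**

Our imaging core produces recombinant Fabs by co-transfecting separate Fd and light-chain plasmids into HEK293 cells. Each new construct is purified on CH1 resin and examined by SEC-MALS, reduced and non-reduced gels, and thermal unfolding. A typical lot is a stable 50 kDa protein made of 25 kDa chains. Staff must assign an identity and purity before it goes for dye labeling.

1. **Measure the intact mass by LC-MS without reducing the sample.** Beforehand, add up the chain masses for Fd–light, Fd–Fd and light–light, deduct 2 Da for each disulfide, and account for modifications. Search for all three. This matters most because some Fd (VH-CH1) chains bypass retention by BiP and are secreted bonded to one another. Such homodimers behave like Fab on CH1 resin, in SEC-MALS, on gels and during melting. They would take up dye, but should not be expected to recognize the target.

2. **Express each new Fd without its light chain.** Use the normal purification. A generous yield of clean dimer, in the tens of mg/L or above, flags a susceptible sequence and supplies a reference. The behavior is known from humanized chains in CHO cells, and its frequency in HEK293 is not established, so check it in our own cells. This control does not give the contamination of a production lot.

3. **Determine how much dimer the lot contains.** Reduce it, resolve the two chains and use calibrated responses to find the molar Fd:light ratio, R. The dimer fraction equals (R−1)/(R+1), so a ratio of 1.25 means about 11%. Use this only when Fab and Fd dimer are the sole species, because extra light chain would conceal an Fd excess.

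4. **Correct affected preparations.** Raise the light-chain plasmid first, trying a fivefold excess, to favor proper pairing. Capture through the light chain should also exclude Fd dimer, although this remains to be demonstrated. For persistent cases, changing interface residues in heavy-chain CDR2 or CDR3 can reduce self-pairing.

5. **Repeat intact mass and antigen binding after every change.** A remedy may be incomplete, and a CDR change may affect recognition. Good staining alone cannot establish purity.

6. **Release the lot only once pairing is measured.** Until then, enter it as consistent with Fab, Fd homodimer or a mixture, since the routine assays support nothing narrower.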